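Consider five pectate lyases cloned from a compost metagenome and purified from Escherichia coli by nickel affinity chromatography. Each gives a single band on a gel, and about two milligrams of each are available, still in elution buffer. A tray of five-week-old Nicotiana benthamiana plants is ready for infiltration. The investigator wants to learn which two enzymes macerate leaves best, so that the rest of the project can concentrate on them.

The most consequential decision is which buffer replaces the eluent. Nothing guarantees that these five enzymes prefer the same pH. If all go into neutral saline, an excellent acid or alkaline enzyme may look almost inert. Each should therefore enter the leaf at its own measured optimum.

Find those optima first. Span approximately pH 3.8 to 10 with acetate, MES, Tris and glycine at 50 mM, overlapping neighboring buffers to reveal effects of composition. Each reaction takes 10 µL of desalted protein and 190 µL of buffer containing 0.2% polygalacturonate and 0.1 mM calcium chloride. Record absorbance at 235 nm against a corresponding blank, and calculate:

Rate (µmol/mL/min) = absorbance change per minute ÷ (4.6 × path length in cm).

Next, dialyze the five separately, each at its peak pH. Leave out phosphate, since it precipitates the calcium they need. Centrifuge and measure protein and activity again, moving any unstable enzyme to the closest pH it tolerates. Bring all five to 0.4 mg/mL with the same calcium concentration.

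Save the last dialysis baths, because acid or alkali can damage a leaf unaided. Infiltrate every enzyme next to its own bath and an inactive version, preferably a catalytic mutant. An injurious bath calls for weaker buffer or a milder pH. Inspect after about five hours and then daily for up to a week, noting soft tissue and dry dead tissue separately relative to the controls. If several enzymes collapse their patches completely, dilute and repeat. Before rejecting any, confirm that its preparation is still active.

Report the chosen pair with their pH values, and test them on the real material at the working pH if a later use dictates one. Support for this practice is sparse and mainly visual, so include patches in one common buffer to see how much it matters. Closely matching profiles would justify using that buffer throughout.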